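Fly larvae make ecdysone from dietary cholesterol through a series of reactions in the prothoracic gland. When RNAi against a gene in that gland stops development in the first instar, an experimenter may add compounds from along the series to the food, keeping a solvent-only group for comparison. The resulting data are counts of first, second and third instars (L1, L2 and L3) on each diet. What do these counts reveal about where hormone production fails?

Score how far the larvae get, and measure every compound against ecdysone at L3. This rule follows from how a molt comes about.

A larva molts when it makes enough hormone. RNAi leaves some activity, and more substrate drives more output through whatever remains. Cholesterol or 7-dehydrocholesterol can thus lift most animals into L2 even when many enzymes are depleted. Because faulty supply predicts that same molt, a significant gain over solvent cannot separate the explanations. Partly compensated larvae, however, tend to stall as small L2.

Let P, V and E be the L3 fractions on precursor, vehicle and ecdysone on day 5 at 25°C. The precursor gains P − V, and bypassing synthesis gains E − V, which must be substantial. Relative rescue is therefore (P − V)/(E − V).

Restoring supply should give about one with cholesterol, followed by normal development. Bypassing the last limiting reaction should produce a sudden jump. Bypassing successive weak reactions should produce a gradual rise. No cutoff is validated, and unequal doses can also create gradients, so check replicate variation and ring gland enzyme transcripts.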